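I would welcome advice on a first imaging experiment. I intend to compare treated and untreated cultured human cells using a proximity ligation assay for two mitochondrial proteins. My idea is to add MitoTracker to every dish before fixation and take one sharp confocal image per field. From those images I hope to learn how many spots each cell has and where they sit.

Each spot arises when antibody probes bind close together, allowing a DNA circle to be ligated, amplified and detected. Your count therefore depends on that chemistry and on how much of the cell you image.

At the bench, MitoTracker-loaded cells have shown fewer spots, by an unknown margin. The dye might impair amplification, but viewing stained cells in one plane and unstained cells in projection might account for the gap. The experience concerns Red CM-H2XRos in HCT116 cells, and you should not assume other combinations escape it.

Your plan carries both risks, so grow duplicate coverslips for each condition, stain one set, and run the assay on them together. On the unstained set, acquire stacks through whole cells, make maximum projections, fix one threshold from dye-free negative controls, and divide spots by nuclei. On the stained set, inspect overlap plane by plane. If mitochondrial content differs, report counts relative to content as well.

This split is a precaution with no proven gain in accuracy, but I would adopt it and keep MitoTracker off every coverslip you count.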